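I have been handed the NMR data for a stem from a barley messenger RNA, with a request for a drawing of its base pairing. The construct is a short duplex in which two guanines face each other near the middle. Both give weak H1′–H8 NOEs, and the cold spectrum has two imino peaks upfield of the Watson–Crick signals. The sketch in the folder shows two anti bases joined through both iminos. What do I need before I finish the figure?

I cannot trust that sketch yet. Guanines swapping between syn–anti and anti–syn can broaden away the strong syn NOE, and an exposed imino can survive in the cold. I will start from an exchanging Hoogsteen pair with only the anti imino bonded. To test it, I need the duplex with one guanine replaced by N1-methylguanosine, which should hold that residue syn. Its C8 should then lie roughly 4 ppm downfield of helical anti values. If the exposed imino vanishes while the others barely move, I can apply that geometry to our original stem.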